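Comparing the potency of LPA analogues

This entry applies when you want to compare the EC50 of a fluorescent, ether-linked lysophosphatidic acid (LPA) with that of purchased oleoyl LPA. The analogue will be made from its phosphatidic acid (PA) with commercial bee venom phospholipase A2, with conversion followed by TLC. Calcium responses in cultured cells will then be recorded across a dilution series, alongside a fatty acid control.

1. Base every dose on a phosphate assay of LPA isolated from the stock. This digest can also contain a product that runs as monoglyceride. Doses calculated from PA disappearance would then be overstated, making the analogue look weaker than it is.

2. Before dosing cells, incubate small portions of PA with and without enzyme, and extract both. You need to know what the cells will receive, because the fatty acid control does not cover monoglyceride and a 32P tracer cannot detect it.

3. Develop both on one plate in hexane/diethyl ether/acetic acid, about 60:40:1, since phospholipid solvents crowd neutral lipids at the front. Include monoglyceride standard at the least amount that could affect the cell assay.

4. Stain with primuline. An empty lane counts only if the standard is visible and clear of the origin, where PA and LPA remain. Use more ether if it runs too low.

5. If both extracts show monoglyceride, investigate the PA and its handling first. If only the digest does, purify the LPA by preparative TLC, restain and remeasure it. If neither does, prepare the dilutions and fit the EC50.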